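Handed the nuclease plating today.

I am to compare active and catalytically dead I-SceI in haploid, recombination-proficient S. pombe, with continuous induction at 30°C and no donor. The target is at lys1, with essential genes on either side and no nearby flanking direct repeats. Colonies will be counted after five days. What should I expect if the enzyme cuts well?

I will be seeing cuts only through their aftermath, and such readouts miss activity when the aftermath is optional. Gels containing bacterial walls can miss wall-cutting enzymes, probably because a nicked wall still hangs together.

For yeast, the equivalent requires a survivable way to lose the target. Near a dispensable chromosome end, cells can drop the tip, degrade about 19 kb inward and recombine at a repeat to gain a new end, hiding even efficient cutting.

But lys1 is internal. Neither side can be discarded, and there are no flanking repeats to join. I expect severely reduced colony formation with the active enzyme only. I'll divide induced by uninduced counts, normalise to the no-site control as usual, and read lower survival as greater activity.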